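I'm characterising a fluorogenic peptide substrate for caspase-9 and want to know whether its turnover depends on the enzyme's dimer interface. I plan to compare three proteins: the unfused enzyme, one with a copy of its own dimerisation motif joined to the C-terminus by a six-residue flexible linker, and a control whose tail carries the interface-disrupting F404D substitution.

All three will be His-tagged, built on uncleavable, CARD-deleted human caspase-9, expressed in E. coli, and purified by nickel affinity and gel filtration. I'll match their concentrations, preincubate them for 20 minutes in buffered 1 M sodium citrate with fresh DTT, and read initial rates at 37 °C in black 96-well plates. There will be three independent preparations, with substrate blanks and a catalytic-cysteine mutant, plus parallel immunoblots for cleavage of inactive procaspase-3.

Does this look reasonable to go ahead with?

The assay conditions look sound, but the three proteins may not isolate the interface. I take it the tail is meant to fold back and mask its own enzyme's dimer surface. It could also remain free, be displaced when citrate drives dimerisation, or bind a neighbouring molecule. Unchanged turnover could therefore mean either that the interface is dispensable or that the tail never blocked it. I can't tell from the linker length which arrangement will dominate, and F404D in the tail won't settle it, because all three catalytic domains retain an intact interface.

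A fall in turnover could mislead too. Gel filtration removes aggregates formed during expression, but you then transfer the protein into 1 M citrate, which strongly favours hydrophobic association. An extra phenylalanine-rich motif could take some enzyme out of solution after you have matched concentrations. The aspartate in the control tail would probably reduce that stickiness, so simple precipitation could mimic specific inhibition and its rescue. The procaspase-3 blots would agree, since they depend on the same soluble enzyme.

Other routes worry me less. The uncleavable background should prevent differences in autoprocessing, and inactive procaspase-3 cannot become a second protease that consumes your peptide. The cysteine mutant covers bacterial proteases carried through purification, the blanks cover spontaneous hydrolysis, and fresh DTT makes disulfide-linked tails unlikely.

Would the planned comparison show you if the tails were misbehaving? Largely it would, because the unfused enzyme runs in the same buffer. A native tail that failed to block would match it, which you would call inconclusive, and a control tail that interfered would fall below it.

Which outcome to expect cannot be worked out from the sequences and is suggested only by limited experimental findings with this enzyme. With truncated, uncleavable caspase-9 in 1 M citrate, the native motif on a six-residue linker tends to inhibit, while the point-mutant tail spares activity. That is the form and activator you have chosen, so these constructs suit the question.

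Go ahead with the three proteins as planned. To cover precipitation, spin an aliquot after the citrate preincubation and compare supernatant with input. If the native-tail protein stays soluble and loses turnover while the F404D-tail protein runs close to the unfused enzyme, you have good evidence that turnover depends on the interface.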